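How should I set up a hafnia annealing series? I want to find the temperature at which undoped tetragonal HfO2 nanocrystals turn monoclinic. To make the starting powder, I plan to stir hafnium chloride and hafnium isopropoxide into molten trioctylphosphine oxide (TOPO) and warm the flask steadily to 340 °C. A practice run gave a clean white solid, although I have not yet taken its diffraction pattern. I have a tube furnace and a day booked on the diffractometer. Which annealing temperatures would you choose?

Best answer: You would be searching for a transition in powder that was monoclinic from the start. Gradual heating of that mixture gives monoclinic rods, probably because they nucleate on the way up. Fix the synthesis first by adding the precursors to fully heated solvent.

Premix 2 mmol of each solid in a glovebox and seal them in a transfer vessel. Bring 10 g of degassed TOPO alone to 340 °C under argon. With vigorous stirring, tip in the powder at once against an argon counterflow. Work behind a shield in the hood, as the vapors are flammable and corrosive. Try a two-hour hold, cool to about 80 °C, and wash with acetone. Adding at 390 °C also gives tetragonal dots, just slightly smaller.

Confirm the starting phase by diffraction. The annealing behavior is untested, so heat separate portions in coarse temperature steps, then narrow the interval where monoclinic peaks appear. Follow the change with X-rays, because high-resolution TEM can cause the very transformation you want to measure.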